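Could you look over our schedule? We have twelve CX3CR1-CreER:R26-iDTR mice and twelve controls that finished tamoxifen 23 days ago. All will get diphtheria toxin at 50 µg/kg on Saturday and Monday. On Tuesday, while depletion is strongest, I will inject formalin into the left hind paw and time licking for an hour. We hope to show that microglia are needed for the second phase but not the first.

Tuesday is just one day after your final dose, when dorsal root ganglion macrophages will probably be missing too. Your wait after tamoxifen does not shield them, and their loss could itself reduce licking.

Inject formalin and score on Thursday instead. Their numbers should be restored by then, with spinal microglia still largely absent. Afterwards, stain each mouse's cord and lumbar ganglia for Iba1 and paw skin for F4/80, looking for depletion in the cord alone. Do this even if only phase two falls, since macrophage loss can mimic that result and the timing rests on limited evidence.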